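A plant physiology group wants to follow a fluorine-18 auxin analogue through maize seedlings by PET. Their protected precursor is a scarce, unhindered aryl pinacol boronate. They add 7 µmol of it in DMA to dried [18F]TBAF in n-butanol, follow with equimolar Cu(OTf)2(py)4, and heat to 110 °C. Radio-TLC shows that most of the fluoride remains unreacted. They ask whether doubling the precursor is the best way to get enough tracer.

**1. What should they try before using more precursor?**
They should stir the fluoride with the copper complex for 5 minutes at room temperature, then add the boronate and heat for 10–15 minutes.

**2. Why does their present sequence fall short?**
Adding copper last gives it no time alone with fluoride. That interval can roughly double conversion at low loading, perhaps by forming a copper–fluoride complex.

**3. How can they tell whether it helps their compound?**
Because the evidence is sparse, they should compare replicate runs of both sequences at 7 µmol.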